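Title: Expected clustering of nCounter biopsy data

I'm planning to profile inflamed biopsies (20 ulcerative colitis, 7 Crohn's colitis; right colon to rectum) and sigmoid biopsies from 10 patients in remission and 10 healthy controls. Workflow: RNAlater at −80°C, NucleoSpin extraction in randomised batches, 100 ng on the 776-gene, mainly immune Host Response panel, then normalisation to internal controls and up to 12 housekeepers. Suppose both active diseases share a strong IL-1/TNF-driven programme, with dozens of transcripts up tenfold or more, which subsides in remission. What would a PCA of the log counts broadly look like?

Housekeeper normalisation is best suited to comparable RNA preparations in which the targets remain hybridisable and the reference genes are stable. RNAlater biopsies readily meet the first condition, since nCounter probes need only about 100 bases. The second is less exact, because inflamed mucosa loses epithelium and gains leukocytes. However, averaging up to 12 housekeepers should leave a bias of roughly twofold or less, or one log2 unit, against more than 3.3 units for dozens of induced transcripts. That could shift the scores but would not erase the separation.

The comparison also assumes similar underlying tissue, whereas the inflamed biopsies span right colon to rectum and the others are all sigmoid. To reshape the plot, regional differences would have to rival a coordinated tenfold programme. The strongest regional differences involve developmental, transport and metabolic genes, which a mainly immune panel samples sparsely, and no ileum is included. Site may therefore add scatter or confound a subtle difference between ulcerative and Crohn's colitis, but it is unlikely to set the main axis.

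The PCA should show a dominant first component reflecting inflammation, with the 27 active biopsies on one side and the 20 remission and healthy biopsies on the other. Ulcerative colitis and Crohn's colitis should intermingle, spreading along that axis by inflammatory intensity. Remission samples should largely overlap the tighter healthy cluster, perhaps with a few displaced towards active disease. Later components should carry much less variance, so the expected picture is two broad groups, inflamed and uninflamed.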